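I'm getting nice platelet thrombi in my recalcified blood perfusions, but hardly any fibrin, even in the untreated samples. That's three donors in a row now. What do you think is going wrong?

My best bet is too little coagulation trigger, especially on collagen alone. In order, I'd check:

1. Without tissue factor, fibrin can take 10 to 20 minutes at arterial shear. Run longer or add tissue factor to the coating, and omit corn trypsin inhibitor if you rely on contact activation.
2. Recalcification may be insufficient. For 3.2% citrate tubes, use about 7.5 mM calcium chloride and 3.75 mM magnesium chloride final, mixed thoroughly, and check your buffers for heparin or PPACK.
3. Your label may have failed, so try a fresh aliquot.

To separate these, add tissue factor to a little labelled, recalcified blood. No clot implicates calcium or an anticoagulant, a dark clot implicates detection, and a fluorescent clot points to your surface or flow. In that case, use fresh tissue factor and drop to about 200/s.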